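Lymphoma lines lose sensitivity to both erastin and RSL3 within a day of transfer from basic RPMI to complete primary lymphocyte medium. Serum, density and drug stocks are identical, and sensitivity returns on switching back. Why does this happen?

The likeliest cause is 2-mercaptoethanol, usually added to primary lymphocyte medium at about 50 µM. It reacts with cystine to release cysteine and form a mixed disulfide, both of which enter through neutral amino acid transporters. This bypasses system xc-, the cystine importer that erastin blocks. Many lymphoid cells import cystine poorly, so the effect is large, and it fades quickly on withdrawal.

RSL3 acts downstream on GPX4, but 2-mercaptoethanol can blunt it too, so this one additive could explain both results. The thiol may scavenge radicals itself, and a better cysteine supply supports glutathione, GPX4 synthesis and radical-scavenging persulfides. Protection against RSL3 is strong in some cultures and weak or absent in others, so test it in your lines and check the recipe for a second contributor:

- Selenite, often supplied in ITS, raises GPX4 levels within about a day.
- Vitamin E, found in B-27 and some lipid or proprietary supplements, stops lipid peroxidation and protects against both drugs.
- Oleate or lipid-rich albumin makes membranes harder to oxidise by displacing polyunsaturated fatty acids.

To find out, culture cells for 24 hours in basic RPMI, RPMI plus 50 µM 2-mercaptoethanol, complete medium, and complete medium without it. Wash the cells at transfer and make drug dilutions in the matching medium to avoid carryover. Then run 24-hour dose curves in those same media, roughly 0.1 to 20 µM erastin and 3 nM to 3 µM RSL3, with vehicle wells for each medium and 1 µM ferrostatin-1 controls to confirm ferroptosis. Read death by dye exclusion, because thiols can reduce tetrazolium and resazurin reagents directly.

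If adding it protects and omitting it restores killing, you have the answer. If RSL3 resistance remains, add the other supplements to RPMI one at a time and blot for GPX4, where a marked rise would suggest selenium. For a proprietary medium, ask the supplier about these ingredients and about monothioglycerol, which acts similarly.

For future assays, leave the protective ingredient out from the day before dosing. If you are comparing against primary lymphocytes that need it, keep both in the same medium, or the medium difference will look like tumour selectivity.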